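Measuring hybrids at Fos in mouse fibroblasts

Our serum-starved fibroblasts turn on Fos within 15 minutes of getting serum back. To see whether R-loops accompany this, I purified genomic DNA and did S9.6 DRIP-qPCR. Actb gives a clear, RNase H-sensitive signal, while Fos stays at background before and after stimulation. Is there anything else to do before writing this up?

Best answer: The usual move is to repeat DRIP with more material, but that cannot recover hybrids lost during extraction. Rapidly induced ones may be too fragile, however well Actb performs.

Try R-ChIP. Express tagged RNase H1, stimulate, and crosslink with formaldehyde in the dish before harvesting. Sonicate, immunoprecipitate the tag and quantify Fos. Enrichment over unstimulated cells, stimulated empty-vector cells and an intergenic region indirectly supports hybrids.

This advice rests on limited yeast evidence, so test both assays on matched dishes before calling Fos negative.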